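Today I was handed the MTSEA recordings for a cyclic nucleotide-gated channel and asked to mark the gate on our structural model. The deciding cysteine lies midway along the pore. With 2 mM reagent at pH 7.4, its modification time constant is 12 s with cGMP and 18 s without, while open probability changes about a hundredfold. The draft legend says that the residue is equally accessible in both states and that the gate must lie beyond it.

Before placing the gate, I need to know whether these rates report access. At 2 mM, both could be near a ceiling set by slow exposure of the cysteine. Converting them with k = 1/(τC) could then hide a large difference between states.

I will repeat both states at 0.1 mM, going lower until the rates respond, and check whether their ratio holds. I will correct for rundown, scavenge stray reagent with cysteine on the opposite side, and measure after washout.

For each state I will fit τ against 1/C with a free intercept, using τ ≈ τmin × (1 + K/C). The intercept gives the floor, and slope over intercept gives the half-maximal concentration. Near that floor, tenfold dilution might only double τ. Raising pH cannot replace dilution, since it also changes the thiol chemistry.

If the intercepts are negligible, the existing rates stand. Otherwise I need the ratio that holds at low concentration, which I can compare with the hundredfold change in open probability. An intercept would not prove a conformational mechanism, but it would put the legend on hold.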